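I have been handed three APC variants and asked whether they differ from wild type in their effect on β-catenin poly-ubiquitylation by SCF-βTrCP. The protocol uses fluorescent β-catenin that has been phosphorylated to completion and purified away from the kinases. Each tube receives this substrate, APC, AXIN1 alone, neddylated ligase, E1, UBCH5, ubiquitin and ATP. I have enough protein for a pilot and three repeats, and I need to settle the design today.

What could hide a difference? When phosphorylation happens in the tube, a fully active AXIN1-kinase complex can modify so much substrate that APC has little left to add. In that setting I would slow GSK3 with a partial dose of CHIR-99021. But my substrate arrives already phosphorylated, and the mix contains no kinase. The inhibitor would have nothing to act on, so an ordinary time course will do.

I will pilot wild type and no APC, then choose a time when product is measurable and plenty of substrate remains. All variants and both references will run together in three independent experiments, with a tube lacking ligase as the negative control.

For each lane, I will divide the β-catenin fluorescence above the di-ubiquitylated band by the total, then compare that fraction with both references. I will note chain length separately, since shorter chains need not mean fewer modified molecules.

My conclusions will cover only the steps after phosphorylation. If the variants match, they could still differ in how they promote phosphorylation itself.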